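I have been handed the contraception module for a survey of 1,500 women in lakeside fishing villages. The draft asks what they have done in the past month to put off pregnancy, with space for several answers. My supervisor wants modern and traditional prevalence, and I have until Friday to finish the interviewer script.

My first instinct is to add reminders for withdrawal and periodic abstinence alone. But that could leave plenty of modern use hidden, since even implant and injectable reports sometimes double once named. I will ask everyone about every unmentioned method, describing each, then subtract weighted spontaneous prevalence from the final figure. If I count all methods, modern gains could match traditional ones. If I keep only each woman's most effective method, they should be larger. The evidence is uneven, so I need to check both comparisons in a village pilot.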